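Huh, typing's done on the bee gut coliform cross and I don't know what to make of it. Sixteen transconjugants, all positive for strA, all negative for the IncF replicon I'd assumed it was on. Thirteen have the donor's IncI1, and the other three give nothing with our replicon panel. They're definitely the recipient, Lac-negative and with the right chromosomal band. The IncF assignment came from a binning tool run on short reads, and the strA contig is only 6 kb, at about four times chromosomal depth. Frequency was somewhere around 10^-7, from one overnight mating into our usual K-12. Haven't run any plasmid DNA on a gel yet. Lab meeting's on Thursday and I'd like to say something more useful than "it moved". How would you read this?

I'd read this as strA on a small multicopy plasmid mobilised by IncI1. A 6 kb contig at fourfold depth fits, and short-read binning often misassigns these. The other three probably received it without retaining the helper, and standard panels miss many small replicons.

The runner-up is a transposon such as Tn5393, about 5.5 kb, hopping onto IncI1, with the three exceptions carrying it chromosomally or on an untyped plasmid. Your single frequency can't separate these.

Before Thursday, I'd do three things:

- Inspect the assembly graph in Bandage and BLAST the contig. A circle with replication or mobilisation genes, often alongside sul2, supports a small plasmid, while transposase and resolvase genes favour the transposon.
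- Run uncut minipreps from both parents, two IncI1 positives and all three negatives, looking for a shared small plasmid absent from the recipient.
- Transform a prep from one negative into streptomycin-sensitive DH5α and check colonies for strA. Plenty of positives would strongly support a small plasmid. Avoid TOP10 and DH10B, which are already resistant.

If no small plasmid appears, get long reads from the donor and one of each class. Then move each strA plasmid into DH5α and mate onward. A big jump in frequency suggests that a rare rearrangement limited your first cross.

For now, you can say, "In this recipient, strA transfers without IncF being inherited, probably on a small plasmid helped by IncI1." Mention that the sixteen may include siblings, since they came from one mating. With transfer this rare, the recipient can also skew which products you recover. That isn't seen everywhere, so check by including a recipient of another lineage when you repeat the cross.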